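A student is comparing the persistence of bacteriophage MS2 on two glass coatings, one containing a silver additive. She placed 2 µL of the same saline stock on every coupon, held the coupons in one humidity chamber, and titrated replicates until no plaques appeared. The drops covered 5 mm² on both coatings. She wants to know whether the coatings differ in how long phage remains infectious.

Begin with how each measurement arises. A drop of volume V and concentration C delivers CV infectious units. It wets an area A and dries, leaving a surface density D = CV/A. Survival time depends on this density as well as on the material and environment, with denser deposits lasting longer.

For identical drops on two materials, CV cancels, so D₁/D₂ = A₂/A₁. If a drop beads on one material and spreads on the other, this ratio departs from one, and geometry alone can produce a survival difference. Comparing the materials apart from spreading would then require matching density.

Here both footprints are 5 mm², so the ratio is one. The identical drops are equivalent inocula, and the student can compare her existing curves directly.

She should fit log titer against log time for each coating, excluding time zero and allowing curvature. She then reports when each curve crosses a common detection limit, with confidence intervals. A clear difference indicates a coating effect under these conditions, although it does not establish the mechanism.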